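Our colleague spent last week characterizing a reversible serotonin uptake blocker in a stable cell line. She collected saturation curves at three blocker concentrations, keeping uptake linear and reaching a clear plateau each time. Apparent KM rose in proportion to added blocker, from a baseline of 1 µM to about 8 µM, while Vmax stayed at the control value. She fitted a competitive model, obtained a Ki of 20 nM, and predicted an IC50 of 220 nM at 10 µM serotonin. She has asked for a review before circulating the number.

This pattern arises when blocker and substrate compete for the resting transporter. More serotonin is needed to reach any given rate, but enough of it restores full uptake.

Extrapolating potency becomes risky with a different pattern, in which the plateau drops and KM appears to stay put. Uncertainty in KM can then mask a preference for the inward-facing conformation, which serotonin enriches, and IC50 must be measured at low and high substrate to expose the gain in potency.

Her plateaus were well defined and did not drop. Appreciable binding to the state that accumulates during transport would have lowered them. The eightfold rise in KM also shows plainly that serotonin opposes this blocker.

The standard Cheng–Prusoff relationship is therefore appropriate: IC50 = Ki(1 + [S]/KM). Using the uninhibited KM gives 20 nM × (1 + 10/1), or 220 nM, as she calculated. She should carry the uncertainty in Ki and KM through to that estimate and circulate it, describing the inhibition as competitive. No further experiment is needed.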